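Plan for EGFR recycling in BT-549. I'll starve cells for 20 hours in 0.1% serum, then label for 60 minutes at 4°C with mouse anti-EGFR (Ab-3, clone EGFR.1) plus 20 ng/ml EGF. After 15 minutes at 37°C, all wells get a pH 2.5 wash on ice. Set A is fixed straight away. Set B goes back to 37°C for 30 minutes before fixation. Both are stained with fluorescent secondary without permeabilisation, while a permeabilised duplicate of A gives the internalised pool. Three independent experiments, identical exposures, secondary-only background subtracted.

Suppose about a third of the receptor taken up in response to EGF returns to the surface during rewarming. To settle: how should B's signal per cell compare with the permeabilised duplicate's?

Follow a labelled receptor through your protocol. In the cold it binds antibody and EGF but stays at the surface. On warming, it enters endosomes within minutes. Could the antibody be driving that uptake? Bivalent antibodies can, but EGFR.1 is generally used as a tracker that leaves EGF binding intact, and antibody-driven uptake is usually much slower than the response to 20 ng/ml EGF. It would have to supply a substantial share of a 15-minute pool to shift your ratio, which is unlikely. The secondary arrives after fixation, so it cannot drive uptake by crosslinking.

During a brief, cold acid wash, the internalised receptor is sheltered while surface antibody is stripped. It then resumes trafficking on rewarming, and endosomal acidity is mild enough that most antibody should stay attached. Once back at the surface, it could be internalised again before fixation. With free EGF washed away, that should trim the signal modestly.

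Expect B to give roughly a third of the permeabilised duplicate's signal per cell, perhaps a little less, with unpermeabilised A near background. Calculate (B − A)/(permeabilised A − A) to remove residual surface label, using intensity integrated over the whole cell.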